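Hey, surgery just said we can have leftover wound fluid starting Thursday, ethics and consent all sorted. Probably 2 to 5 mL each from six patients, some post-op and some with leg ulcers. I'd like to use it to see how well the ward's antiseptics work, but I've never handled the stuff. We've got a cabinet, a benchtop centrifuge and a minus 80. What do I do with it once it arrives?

Spin it, aliquot it and freeze it the day it arrives. Treat it as potentially carrying blood-borne viruses, so work at containment level 2 in a class II cabinet, and check your risk assessment and hepatitis B cover before Thursday.

- Ask for plain sterile tubes sent on ice, with wound type, collection time, any dilution, antibiotics and recent antiseptics or silver dressings recorded.
- Streak 10 µL on blood agar, since ulcer fluid usually brings its own bacteria.
- Spin at about 2,000 g for 10 minutes, cold if possible, in sealed buckets that you open in the cabinet.
- Freeze the supernatant at minus 80 in 250 µL single-use aliquots, noting any bloodiness and saving a little for a protein assay.

If the streak grows, pass thawed fluid through a low-binding 0.22 µm filter, allowing for some loss.

For testing, mix 10 µL of bacteria in saline at about 10^8 CFU/mL with 40 µL of fluid, then add 50 µL of antiseptic. At 1, 5 and 30 minutes, transfer 10 µL into 990 µL of validated neutraliser and plate for counts. Run saline in place of fluid for comparison, and fluid without antiseptic to catch killing by residual antibiotics.

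Keep patients separate to see variation, or pool by wound type if you have many products. Rehearse with serum first to spare your samples.

If fluid runs short, prioritise any dilute chlorine rinses. Albumin alone is a poor substitute for testing these, probably because the peptides in exudate consume chlorine faster. A final 2 g/L peptone plus 0.3 g/L albumin roughly mimics 10% post-op fluid, but don't assume it matches ulcer fluid or the 40% used here.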